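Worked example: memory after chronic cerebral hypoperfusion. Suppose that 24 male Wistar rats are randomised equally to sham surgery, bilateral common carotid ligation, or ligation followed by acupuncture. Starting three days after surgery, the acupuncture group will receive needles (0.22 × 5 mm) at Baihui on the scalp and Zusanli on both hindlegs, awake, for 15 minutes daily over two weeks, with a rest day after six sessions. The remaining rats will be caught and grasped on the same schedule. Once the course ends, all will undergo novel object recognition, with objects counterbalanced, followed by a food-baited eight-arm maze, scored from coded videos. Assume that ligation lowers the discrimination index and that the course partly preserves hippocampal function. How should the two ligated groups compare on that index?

The needles do more than stimulate the chosen points, since they also prick an awake animal and may require longer restraint. Catching and grasping the other rats matches much of the handling, but not that discomfort. Arousal can strengthen consolidation when it occurs close to learning, but here the objects are first presented after the course ends. To create the difference by itself, needling would need a lasting, sizeable benefit on later learning, and repeated mild stress is at least as likely to habituate or slightly impair. Without needling at non-points you cannot credit Baihui and Zusanli specifically, but that limits attribution without changing the expected direction.

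The steel needles deliver no drug, although insertion at Zusanli could leave the hindlegs sore. Soreness would have to suppress exploration enough to make the index unreliable, which is unlikely with such fine needles, especially as the index is a ratio of exploration times. Counterbalancing covers the objects' intrinsic appeal, and the baited maze comes afterwards, so its rewards cannot influence the earlier test.

The ligatures also reduce blood flow to the eyes, and Wistar rats can suffer substantial visual damage. Both groups you are comparing share that exposure, however, and rats can examine objects closely with their whiskers and noses. Erasing the benefit would require most of them to be unable to distinguish the objects at all. With objects differing in shape and texture, added scatter or a somewhat smaller gap is more likely, although a vision check would help you interpret it.

Given your assumption of partly preserved hippocampal function, the acupuncture group should have a higher discrimination index than the ligation-only group, probably still below the shams. Untreated ligated rats should lie nearer chance, which is zero if the index is novel minus familiar exploration time divided by their sum.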